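A plant breeder would naturally assume that putting every eggplant genotype on the same medium reveals which can make embryos from pollen. Yet some produce only disorganised callus on the standard formula, and form embryos on a dilute one with different hormones. Nobody knows which ingredient is responsible.

The general point is that a uniform test partly measures how well each entrant suits the test conditions.

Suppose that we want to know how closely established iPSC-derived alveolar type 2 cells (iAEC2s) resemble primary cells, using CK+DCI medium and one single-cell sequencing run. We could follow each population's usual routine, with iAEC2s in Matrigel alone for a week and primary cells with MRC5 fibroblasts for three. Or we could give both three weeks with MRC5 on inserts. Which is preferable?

The second design looks better controlled, but it extends one entrant's conditions to another with different needs, inviting a false verdict of inferiority. Fibroblast coculture is the standard formula, and the iAEC2s are the genotype that might be discarded.

Here the troublesome ingredient is known, although the evidence comes from one iPSC line. Within seven days, MRC5 cells depress SFTPC and move some iAEC2s into a KRT5-negative, KRT17-positive transitional state, making them less like primary cells. Extra time also raises KRT17.

Choose the first design. About 21 days before capture, seed 5,000 primary cells with 50,000 fibroblasts per insert. About 7 days before, plate feeder-free iAEC2s at 400 cells/µL of Matrigel, adding feeder-free inserts of 10,000 cells to control for format. Capture everything together at similar confluence, and state that feeders and duration differ, so remaining differences cannot be assigned to cell origin alone.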